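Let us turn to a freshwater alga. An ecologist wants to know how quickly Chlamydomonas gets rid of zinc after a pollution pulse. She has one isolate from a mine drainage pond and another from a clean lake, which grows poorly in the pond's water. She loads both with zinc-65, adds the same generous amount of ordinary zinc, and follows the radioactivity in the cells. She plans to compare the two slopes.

Notice that the lake isolate grows poorly in mine water. It may be zinc sensitive, and she is about to give it a generous dose of zinc. Once influx outruns export, the surplus can inhibit the cells or dilute the tracer waiting for exporters. You might expect ten times more chase to release label faster, yet near the limit of tolerance it can release it more slowly.

So she first measures, for each isolate, the zinc concentration that halves growth in her assay medium. That is the IC50. She starts the chase near a tenth of it, keeping a large excess over the tracer, and tests several doses.

Next comes the measurement I most want you to remember. She determines total cellular zinc by ICP-MS before and after each chase. A cell can be swamped with ordinary zinc and her counter will never show it. Parallel cells loaded with an enriched stable isotope give her total metal and retained label together.

Does a mild chase stop tracer entering? Only partly. The fraction continuing is (Km + L)/(Km + L + U), where Km is the uptake constant, L is the tracer concentration and U is the chase concentration. With U equal to Km and very little tracer, half continues, so she measures a net rate. A parallel chase with EDTA, say 100 µM, suppresses uptake without adding metal.

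Then she fits C(t) = C0 × exp(−kt), giving an initial rate of k × C0. She also compares k and the fraction retained, alongside unchased cells, since a fitted C0 above the real load exaggerates that rate.

Suppose label loss slows while total zinc soars. She treats that dose as overload and goes lower. She cannot claim total export fell, because tracer flux is total flux multiplied by the labeled fraction of the exportable pool.

The evidence here is thin and bacterial, and it leaves inhibition, dilution and surface binding unseparated. Her own dose series must show whether either alga behaves this way.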